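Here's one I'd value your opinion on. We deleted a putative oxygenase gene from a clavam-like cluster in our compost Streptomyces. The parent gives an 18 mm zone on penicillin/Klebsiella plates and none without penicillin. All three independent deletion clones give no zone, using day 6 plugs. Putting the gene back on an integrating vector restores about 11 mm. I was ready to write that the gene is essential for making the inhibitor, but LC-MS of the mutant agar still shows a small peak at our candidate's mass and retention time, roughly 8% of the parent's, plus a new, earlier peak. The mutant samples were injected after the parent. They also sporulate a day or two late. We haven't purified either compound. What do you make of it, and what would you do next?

I think the gene is very likely part of the pathway, and that the 8% peak could well be carryover. Three independent clones plus complementation make a good case, and partial rescue is common when a gene is expressed from another site. For now, I'd write "required for detectable inhibitory activity under these conditions" and state the penicillin concentration, since a real 8% could easily give no zone.

First, rerun fresh extracts, starting with a solvent blank and uninoculated agar, then the mutants, the complemented strain and finally the parent, with blanks between and afterwards. If the mutant peak vanishes and appears in the blank after the parent, it was carryover. If it persists, compare accurate mass and MS/MS, as clavams have isomers and not all inhibit β-lactamases. A true match would suggest that another oxygenase partly substitutes, as happens with the two clavaminate synthases of S. clavuligerus, so search the genome for a paralogue.

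Also bioassay parent extract diluted to 8% to see whether you could detect that much. If you use the customary 6 µg/mL penicillin G, weak activity can be missed despite a good parent zone, probably because partly inhibited enzyme still protects the lawn. Retest all the strains at 0, 6 and 60 µg/mL, lowering the top dose if the lawn thins. A mutant zone only at the top dose would suggest residual inhibitor or a weakly active intermediate.

The earlier peak may be your best clue, because it could be the enzyme's substrate or a shunt product. It should appear in all three mutants and fall on complementation. A mass 16 Da below the candidate would fit a missing hydroxylation, and 2 Da above a missing desaturation or ring closure, though an early block may give neither.

The late sporulation makes delayed production worth excluding, so sample days 4, 6, 8 and 10 by both plug assay and LC-MS, including an empty-vector control. If rescue stays weak, check downstream transcription by RT-qPCR for polarity, and try a stronger promoter such as ermE*.

Finally, nothing yet proves that your candidate is the inhibitor. Before attempting full purification, fractionate the parent extract and check that the peak tracks with both the zone and β-lactamase inhibition by nitrocefin. Work cold, near neutral pH and on the same day, because clavams degrade readily.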